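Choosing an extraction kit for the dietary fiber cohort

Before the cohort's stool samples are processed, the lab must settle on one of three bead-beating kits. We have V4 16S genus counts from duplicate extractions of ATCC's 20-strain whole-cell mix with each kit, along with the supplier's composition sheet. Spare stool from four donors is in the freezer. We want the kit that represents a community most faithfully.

These counts reflect the cell preparation as well as extraction and PCR. This ATCC product can yield about five times its nominal Bacillus share with sound kits, so the closest match may mislead.

1. Extract it and another supplier's whole-cell mock in duplicate with every kit, because one product cannot expose its own quirks. Add blanks and split donor stool.
2. Sequence matching DNA standards to reveal errors after extraction.
3. Multiply cell fractions by 16S copy numbers and rescale to sum to one, since reads count gene copies.
4. Calculate observed-to-expected ratios and Bray-Curtis dissimilarity by genus, since sequence variants can split strains. Within threefold is reasonable for cells.
5. If all kits severely distort one mock alike but recover the other, report the distorted mock and leave it out of the ranking, because its error probably belongs to the product.
6. Rank on the interpretable mock, blanks and practicality. Confirm that donor differences far exceed kit differences, so biology remains visible.

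These figures rest on limited evidence. Check any excess with qPCR and another lot.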